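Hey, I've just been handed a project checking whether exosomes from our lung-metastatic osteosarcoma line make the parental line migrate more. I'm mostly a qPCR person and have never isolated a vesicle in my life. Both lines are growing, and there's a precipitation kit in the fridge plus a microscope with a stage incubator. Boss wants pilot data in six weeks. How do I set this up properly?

I'd run a time-lapse scratch assay on parental cells, comparing metastatic-line vesicles, parental vesicles, PBS and a mock prep of cell-free medium taken through the kit. Precipitation is fine for a pilot, but it carries over protein and polymer, so the mock matters.

Use the first two weeks to test for mycoplasma, practise scratches and make a trial prep. Grow three or four T175 flasks per line to 70% confluence, wash twice with PBS, and collect in serum-free medium for 24 to 48 hours, since FBS contains vesicles. If viability falls below about 90%, use EV-depleted serum. Spin at 300 g for 10 minutes, 2,000 g for 20 and 10,000 g for 30, keeping the supernatant each time. Follow the kit, checking that it's meant for culture medium, and resuspend in 100 to 200 µL PBS. Mark the tube's outer side, as the pellet may be invisible, and freeze single-use aliquots at −80 °C.

In week three, measure protein by BCA and blot for CD9 or CD63, TSG101 and calnexin, the last of which should be depleted relative to cell lysate. Get particle counts if a facility offers them.

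Spend weeks four and five testing three independent preps in triplicate wells. Pretreat nearly confluent cells in 24-well plates for 24 hours at 5 and 20 µg/mL, then scratch, wash and redose in 0.5 to 1% EV-depleted serum. Low serum limits proliferation and leaves room for an increase, with 10% FBS as your positive control. Image hourly for 24 hours, compare the area closed when PBS wells are about half shut, and count cells in parallel wells.

That leaves week six for repeats. If monolayers peel or close raggedly, switch to 8 µm transwells. If only the positive control responds, the parental cells' own vesicles might be masking yours. As a follow-up, reduce their release with a non-toxic dose of the inhibitor GW4869, confirm that it falls, and see whether your vesicles restore any lost migration. Report any hit as an effect of EV-enriched preparations, then confirm it with size-exclusion purification.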